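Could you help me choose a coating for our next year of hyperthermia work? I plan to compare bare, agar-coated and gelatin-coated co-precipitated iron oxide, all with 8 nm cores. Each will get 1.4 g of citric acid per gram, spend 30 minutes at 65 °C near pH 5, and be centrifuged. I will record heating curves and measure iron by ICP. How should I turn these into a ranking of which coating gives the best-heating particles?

Rank them by heating power per mass of magnetic oxide, determined separately for each finished fluid. After this citric acid treatment and centrifugation, often about half the iron is outside magnetic particles, and with gelatin alone nearly all of it is. ICP counts that iron although it gives negligible heat, so your ranking would confuse magnetic content with particle quality.

Magnetometry is a practical way to get the mass. Freeze a known volume of each fluid at 250 K and measure its moment up to 5.5 T. Subtract water's diamagnetism, then extend the straight high-field portion back to zero field to obtain the spontaneous moment, m₀. Calculate c = m₀/(σ × aliquot volume) and specific loss power = heating power/(c × heated volume).

For your cores, assume a magnetization σ of 50 A·m²/kg and state it, since the results scale with it. Cross-check 0.7c, the magnetic iron, against ICP. Choose the coating from the renormalized ranking, with each fluid's magnetic share listed alongside.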